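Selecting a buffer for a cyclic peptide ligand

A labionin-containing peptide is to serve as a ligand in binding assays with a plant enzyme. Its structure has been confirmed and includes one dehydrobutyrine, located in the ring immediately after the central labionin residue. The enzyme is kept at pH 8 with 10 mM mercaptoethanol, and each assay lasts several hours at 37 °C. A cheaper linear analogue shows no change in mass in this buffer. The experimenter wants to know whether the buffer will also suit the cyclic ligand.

Test the cyclic ligand itself. The linear analogue seems a conservative substitute because its dehydrobutyrine (Dhb) looks more exposed, yet the order of reactivity can be the reverse. Linear Dhb is a poor Michael acceptor, while an adjacent labionin can raise conversion more than tenfold. The ring probably bends the residue toward the geometry of the addition product, outweighing the crowding from the quaternary carbon.

Hold each peptide at 10 µM in 20 mM Tris, pH 8.0, with 10 mM β-mercaptoethanol at 37 °C. At one and five hours, measure the parent and its +78.01 Da adduct. Assuming similar ionization, the converted fraction is f = adduct/(adduct + unreacted). Calculate k = −ln(1 − f)/t, and check that both times give similar values.

A rate of a few tenths per hour would consume half the ligand in about two hours, even in a perfectly cyclized preparation. In that case, exchange the enzyme into thiol-free buffer and recheck the ligand's mass. Support for this behavior comes from a narrow range of structures, so base the decision on the rate you measure.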